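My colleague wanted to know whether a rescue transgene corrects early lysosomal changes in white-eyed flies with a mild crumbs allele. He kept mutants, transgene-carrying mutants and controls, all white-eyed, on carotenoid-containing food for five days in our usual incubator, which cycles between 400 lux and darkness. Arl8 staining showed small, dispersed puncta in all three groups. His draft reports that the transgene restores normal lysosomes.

Even the unrescued mutants resemble controls, so there was no visible defect to correct. This phenotype depends on light, and the missing Arl8 rows in controls suggest that 400 lux was too dim. He should rerun all groups for five days, alternating 12 hours at 2,100–2,500 lux with 12 dark hours, a schedule this allele tolerates for ten days. After confirming control rows and intact rhabdomeres, he can compare puncta size and brightness. Other mutants would need their own exposure pilot, since some degenerate under weaker cycles and some reveal other defects in room light.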